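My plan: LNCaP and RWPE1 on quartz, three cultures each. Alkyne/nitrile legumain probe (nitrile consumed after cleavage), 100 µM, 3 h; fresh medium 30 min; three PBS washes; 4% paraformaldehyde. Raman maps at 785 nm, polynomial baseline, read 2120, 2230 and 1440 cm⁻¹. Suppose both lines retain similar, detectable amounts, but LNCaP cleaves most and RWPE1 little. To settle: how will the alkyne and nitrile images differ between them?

I expect the alkyne at 2120 cm⁻¹ to follow total retained probe, since it survives cleavage, and the nitrile at 2230 cm⁻¹ to follow probe that hasn't reacted. If the images ended up misleading me, which step would be responsible?

I'd first suspect the chase, washes and fixation. They could remove small, intact probe while leaving the condensed product, so RWPE1 would be dark in both channels while the 1440 cm⁻¹ image looked normal. But that requires very unequal retention, and here both lines retain similar, detectable amounts. That explanation is excluded.

Next I'd suspect nitrile loss without legumain. An activated nitrile can react with free cysteine, which would dim the RWPE1 signal without any cleavage. To erase the contrast, though, this would have to consume most of the retained probe. Detection by spontaneous Raman generally implies roughly millimolar local concentrations, well above the usual free cysteine pool, and the more abundant glutathione lacks the adjacent free amine needed to form the same stable ring. Cysteine is replenished over three hours, so I'd allow for some narrowing of the contrast, but its disappearance is less likely.

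Finally, the polynomial baseline could swallow a weak nitrile band. Both tags lie in a region with little cellular Raman signal, however, and quartz contributes little there. A low-order fit should preserve narrow peaks, and it shouldn't selectively erase one in a single cell line.

I therefore expect comparable overall alkyne signal in both lines, with nitrile weak or near background in LNCaP and clearly stronger in RWPE1, where it should overlap the alkyne. The LNCaP alkyne may look more punctate if the product aggregates. Normalising to 1440 cm⁻¹ helps account for cell material, but the cleavage readout is the nitrile-to-alkyne ratio, which will be low in LNCaP and nearer the intact probe's value in RWPE1.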